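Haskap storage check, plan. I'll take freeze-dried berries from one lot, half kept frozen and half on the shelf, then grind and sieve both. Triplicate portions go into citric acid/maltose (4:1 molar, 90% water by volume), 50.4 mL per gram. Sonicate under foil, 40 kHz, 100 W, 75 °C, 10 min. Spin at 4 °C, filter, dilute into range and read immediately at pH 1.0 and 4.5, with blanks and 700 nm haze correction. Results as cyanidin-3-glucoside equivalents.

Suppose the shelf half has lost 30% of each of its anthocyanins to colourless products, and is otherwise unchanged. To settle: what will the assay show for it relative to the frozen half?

Let's put 100 units of anthocyanin in the frozen half and 70 in the shelf half, and see whether anything changes that ratio. The assay counts pigment that is coloured at pH 1.0 and nearly colourless at pH 4.5. Colourless breakdown products contribute at neither pH, and acid will not rebuild them. Since every anthocyanin has fallen equally, expressing the mixture as cyanidin-3-glucoside introduces the same factor on both sides.

We might worry about extracting at 75 °C. Ten minutes in an acidic liquid should destroy only a small share, and that loss is approximately first order. Even if we lost 10%, we would have 90 against 63, which is the same ratio. With about 50 mL per gram and otherwise identical powders, extraction should also recover the same fraction from each.

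Then we have citric acid carried into the pH 4.5 buffer, where it could lower the pH and leave some colour behind. The extract holds very roughly 0.5 M acid, but these pigment-rich berries will need something like a 25- to 50-fold dilution. That leaves 10 to 20 mM against the usual 0.4 M acetate, so the shift is small, and it is shared if we dilute both alike.

We should therefore see the shelf half read about 70% of the frozen half, a 30% drop in cyanidin-3-glucoside equivalents per gram. Both absolute values may be slightly below the true contents, but the comparison will show the storage loss correctly.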